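Read hastily, a thick protein band says that engineered bacteria have inserted phosphoserine at the intended stop codon. In strains without termination factor RF1, much of that band may lack phosphate, because ordinary amino acids complete the chain when insertion fails.

Normal growth can deceive too. Mouse blood stem cells expand in albumin medium despite inhibitors that lower interferon signalling, yet falter under those drugs in polyvinyl alcohol medium. Cytokines possibly compensate in the first. Both readouts accept output from any source.

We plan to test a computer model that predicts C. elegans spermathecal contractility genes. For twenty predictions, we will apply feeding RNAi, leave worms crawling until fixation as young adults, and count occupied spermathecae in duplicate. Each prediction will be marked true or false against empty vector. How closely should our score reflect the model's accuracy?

This score also ignores how success comes about, so a substitute process could conceal failure. Body movement may finish a transit as an ordinary amino acid finishes a chain. Correct predictions would be marked false, understating accuracy by an unknown amount. With no faulty product to analyse, follow the stem cell example and change the conditions: knockdowns with normal occupancy can fail most transits once worms are immobilized.

1. Take raised occupancy as support, and leave other predictions unresolved.
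2. For those genes, restrain live young adults on 5% agarose with 0.05 µm polystyrene beads.
3. Film at least five first ovulations, scoring any unfinished at 30 minutes as failures.
4. Reject a prediction only when counts and movies both match controls, noting that knockdown may be incomplete.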